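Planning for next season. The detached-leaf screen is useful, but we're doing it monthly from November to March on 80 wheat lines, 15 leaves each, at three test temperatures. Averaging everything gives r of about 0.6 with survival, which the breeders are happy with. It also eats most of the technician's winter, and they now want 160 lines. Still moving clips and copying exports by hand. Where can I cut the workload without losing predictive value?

Cut the early dates first, then temperatures, then leaves. Where winters are cold, undamaged leaves taken after weeks of natural frost tend to predict survival better than freshly hardened ones, so November to January may be diluting your average. I would try one temperature, eight leaves per line and two late winter dates. For 160 lines that is 2,560 readings, against your present 18,000.

The timing may not hold at your site, especially if winters are mild, so test this on your existing data by recalculating the correlation with survival for subsets of dates, temperatures and leaves. Choose the scheme on one winter and check it on another if possible, since the best of many subsets will look better than it is. With 80 lines, 0.55 and 0.60 are hard to distinguish, so also check that the same lines get discarded.

Keep the temperature that gives intermediate injury and the widest spread. Early and late February, before spring growth, are a reasonable start, and one date may prove enough. Take undamaged leaves from different plants across all field replicates, with common checks in every run. If the best temperature shifts unpredictably, run the checks a few days ahead, or use two temperatures with five leaves each.

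For handling, buy enough clips for one batch to dark-adapt while another is read. Barcode the bags, measure in a preset order, and have a script join exports to the sample list and flag bad traces. An imaging fluorometer is worthwhile if clipping remains the bottleneck and Fv/Fm predicts well enough, but most cannot record the fast JIP curve needed for ETo/CS and RC/CS, which tend to predict more consistently.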